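# Telling 1→6 from 1→3 linkages in sodiated glycans

## Cleavage order changes the 1→6 pattern

In ion-trap collision-induced dissociation, sodiated 6-G1, a biantennary N-glycan with galactose on its 6-arm, gives different cross-ring patterns depending on cleavage order. Its leading cross-ring loss switches from 60 to 90 Da when the 3-arm is removed last.

To identify a glycan's longer arm, remove the shorter arm and the core GlcNAc residues, selecting the C-type ion with the branching mannose at the reducing end. Fragment this ion and compare its losses of 60, 90 and 120 Da.

| Linkage and route | Losses, 60:90:120 Da |
|---|---|
| 1→6, core removed last or residue never branched | 5 : 3.5±1 : 1±0.5 |
| 1→6, 3-arm removed last | 4 : 6±1 : 1±0.5 |
| 1→3 | 90 Da loss at least five times each other loss |

Removing the 3-arm last roughly doubles the 90 Da loss relative to the 60 Da loss. Reading the tallest peak as 1→3 then assigns the wrong arm, and using one 1→6 reference for both routes can falsely suggest a mixture.

Why this route raises the 90 Da loss is unknown. Co-isolated fragments of equal mass can distort ratios. That has not been shown to explain this shift, but if it does, 4:6:1 might not transfer to other glycans.

## Making and reading the decisive ion

A workable approach is to match the 1→6 reference to your route and require fivefold dominance for 1→3. The usual 5:3.5:1 reference remains right for core-last and never-branched ions free of equal-mass fragments.

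Nanospray 50 µM glycan with 50 µM NaCl in 50:50 water/methanol. Use helium, 30–40% normalized collision energy, activation Q 0.25, 30 ms activation and a 1 u isolation width. For monogalactosylated (G1) isomers, take the doubly sodiated precursor to m/z 730, fragment it, and read m/z 670, 640 and 610.

## Where 4:6:1 applies

The route effect is established for 2-aminobenzamide-tagged 6-G1 in a linear ion trap. It is not established for other branched glycans, other instruments or permethylated samples.

## Reversing the cleavages before assigning

Run both orders. If 4:6:1 (shorter arm last) becomes 5:3.5:1 (core last), assign 1→6. If the 90 Da loss dominates fivefold both ways, assign 1→3. Otherwise, withhold assignment, look for equal-mass fragments, and calibrate with 6-G1 and 3-G1 before claiming a mixture. If only one route is possible, follow the table and leave nonmatching patterns unassigned.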